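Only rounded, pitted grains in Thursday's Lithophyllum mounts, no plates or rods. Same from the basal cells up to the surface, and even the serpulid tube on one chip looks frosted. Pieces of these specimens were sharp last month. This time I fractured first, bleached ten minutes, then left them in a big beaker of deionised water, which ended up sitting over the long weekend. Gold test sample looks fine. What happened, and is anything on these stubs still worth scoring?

The weekend in deionised water almost certainly etched them. A large volume stays undersaturated in carbonate and picks up CO2 from the air, and tiny high-magnesium calcite crystals dissolve readily. Fracturing first exposed the very faces you wanted to image. The frosted serpulid is the giveaway, because an unrelated carbonate skeleton suffered too, while the gold standard clears the microscope.

Ten minutes of alkaline bleach is unlikely to have done this. A coarse coating can round outlines, but would not explain the pits. To exclude it, check whether bare tape shows the same texture.

I would not score crystal shape, size or orientation on these faces, even in the better patches, since dissolution removes the finest crystals first and biases what remains. Record them as unscorable through etching, so nobody reads that as plates or rods being absent. Tissue organisation, secondary pit connections, conceptacle anatomy and approximate cell dimensions should still be usable where intact. Leave out wall thickness, and beware of enlarged holes that mimic cell fusions.

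The chips themselves may be salvageable. Lift off the thickest, snap it again, coat it and examine the centre of the new face. Sharp crystals there can be scored, although water may have penetrated right through such porous tissue. If so, return to last month's pieces or the dry vouchers.

For the next batch, I would change the routine as follows:

- Bleach only if organic material hides the crystals, and do it before the final fracture.
- Rinse in three small changes of about 30 seconds each, ideally using water adjusted to pH 9 to 10 with a little ammonia.
- Finish with ethanol and dry straight away, below 40°C.
- Fracture last, then mount and coat.

Run an untreated dry fracture alongside to confirm that the cleaning is harmless. If you have to stop partway again, rinse the chips in ethanol and leave them dry.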